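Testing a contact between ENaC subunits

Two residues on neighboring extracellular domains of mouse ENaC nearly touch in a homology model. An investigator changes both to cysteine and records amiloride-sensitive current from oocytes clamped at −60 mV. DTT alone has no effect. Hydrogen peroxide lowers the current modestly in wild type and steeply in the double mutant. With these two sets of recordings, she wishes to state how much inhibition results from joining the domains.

Neither single mutant has been recorded. Peroxide can inhibit through one unpaired cysteine, beyond rescue by DTT, so wild-type normalization may exaggerate the link's effect. Perfuse fresh cells of all four constructs, wild type first, with 1 µM copper sulfate for about 40 seconds. Wash, then give 10 mM DTT for one minute. Linking should affect only the double mutant, persist through washing and reverse with DTT. If the controls are unaffected, report inhibition as 1 − (current after copper / current before). These conditions rest on one pair, so verify the controls at every site.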